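A yeast grower naturally assumes that holding the pH steady can only help a culture. Yet at neutral pH, even moderately strong citrate-phosphate buffer leaves the cells lagging for a long time before they grow. Nobody knows why, and the practical answer includes buffering lightly.

Bacteriologists meet something similar when testing organic acids in mildly acidic broth. Concentrated phosphate passes the buffer-only control, but can greatly intensify the acids' inhibition, possibly through ionic strength. The mechanisms may differ, but each time an abundant supporting ingredient becomes a participant.

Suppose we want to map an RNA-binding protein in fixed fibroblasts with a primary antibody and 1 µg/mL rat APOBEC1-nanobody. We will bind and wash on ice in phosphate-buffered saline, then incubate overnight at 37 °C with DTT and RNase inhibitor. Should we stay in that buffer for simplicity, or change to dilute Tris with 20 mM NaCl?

Saline is our trusted support, and editing is the process it may hold back, perhaps by weakening the enzyme's attraction to RNA. Staying in it risks a nearly empty map, which we might blame on the antibody.

Change buffers. The purified fusion can edit about 25% of a test RNA at favoured sites overnight in low salt, while 75 mM NaCl or cooling to 25 °C leaves nothing detectable by Sanger sequencing. Since labs disagree, check yours at 20, 50, 75 and 150 mM.

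Unlike the microbiologists, we can exploit the inhibition, because it reverses. Keep the cold saline while the fusion finds its target. Then rinse twice in cold low-salt buffer, and incubate overnight at 37 °C in 20 mM NaCl.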